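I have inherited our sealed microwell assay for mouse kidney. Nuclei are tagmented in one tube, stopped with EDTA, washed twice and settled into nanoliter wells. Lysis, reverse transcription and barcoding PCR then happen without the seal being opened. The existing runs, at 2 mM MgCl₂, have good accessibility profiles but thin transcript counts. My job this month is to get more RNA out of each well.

Ordinarily I would raise magnesium and pick the condition with the most UMIs, but that would hide any damage to ATAC. A sealed well traps carryover just as a droplet does. Tn5 that survives the stop and washes probably wakes up in magnesium and cuts DNA freed by lysis, while loose adapters prime stray products. So 4 mM should give me more RNA and a lower fraction of reads in peaks (FRiP).

I'll use 4 mM, with two additions before sealing. One is 1 µM final of a decoy duplex that our primers cannot amplify, to occupy Tn5. The other is 0.5 µM final of an oligonucleotide complementary to the adapter, 3′-blocked so it cannot extend.

The mechanism is mostly inference, and our loading may need different doses. I'll therefore divide one preparation among 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. At equal depth, I want FRiP near the first and UMIs matching the second. I must also confirm that the blocker leaves well barcoding intact.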